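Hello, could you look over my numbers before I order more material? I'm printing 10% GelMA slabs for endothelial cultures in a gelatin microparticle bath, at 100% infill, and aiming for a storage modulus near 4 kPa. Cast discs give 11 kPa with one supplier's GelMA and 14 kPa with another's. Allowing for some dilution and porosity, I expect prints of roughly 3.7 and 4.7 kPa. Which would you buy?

Ordering on those numbers could leave you far below target with either supplier. Bath printing can soften GelMA more than tenfold even at full infill, probably because captured particles melt into pores. That dwarfs your supplier difference.

Divide the cast values by 15–20 instead, and expect roughly 0.5–0.9 kPa, possibly lower. This is a rough guide from limited evidence, so check before buying. Print three independent batches, remove the bath, and measure G′ beside matching castings at 37 °C. Use that ratio to decide whether you need to reformulate.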